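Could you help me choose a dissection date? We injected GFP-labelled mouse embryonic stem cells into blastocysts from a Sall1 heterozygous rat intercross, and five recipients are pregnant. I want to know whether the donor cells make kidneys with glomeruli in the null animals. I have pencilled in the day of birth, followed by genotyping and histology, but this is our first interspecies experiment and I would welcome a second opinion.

Keep the day of birth. Early collection is needed when rat cells go into mouse embryos, because rescue takes roughly 30–40% tail chimerism and embryos carrying that much rat tissue seem not to live past E14.5. Your donors are mouse and your hosts are rat. In that direction, animals with complemented kidneys can reach term, when glomeruli are easy to examine.

1. Watch the recipients closely and collect pups promptly, since nulls may die soon after delivery. Record any found dead.
2. Photograph the urinary tract under bright field and fluorescence, and count kidneys in every pup.
3. Genotype sorted GFP-negative cells, or use a rat-specific assay, so that donor Sall1 cannot disguise a null host.
4. Section the kidneys and stain for GFP alongside WT1 and LTL. Expect donor-derived nephrons, with host cells remaining in collecting ducts, stroma and vessels.
5. Divide null chimeras with kidneys by all live null chimeras, and show non-null littermates for comparison.

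The newborn sections will answer your question about glomeruli without any organ culture.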